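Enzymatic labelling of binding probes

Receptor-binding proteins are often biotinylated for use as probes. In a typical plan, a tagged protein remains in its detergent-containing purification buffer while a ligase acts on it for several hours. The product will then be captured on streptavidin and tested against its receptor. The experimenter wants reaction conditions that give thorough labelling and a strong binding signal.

The customary approach is to warm the reaction as far as the protein's published melting point seems to allow, but that number may not apply in the reaction buffer. A value of 49 °C makes 37 °C look harmless for scaffolded ancestral SARS-CoV-2 receptor-binding domain. Yet in 0.75% CHAPS, 37 °C is itself the approximate melting point of one such construct. A probe could thus be fully labelled and partly inactive.

No general correction is available. The detergent's responsibility is unconfirmed, and laboratories differ over how far, and which way, detergents move melting points.

Instead, prepare one batch in reaction buffer with and without detergent, and follow tryptophan emission through a shared 20–95 °C ramp. Check a buffer blank, as some detergents fluoresce. Select a temperature on the folded baseline of the complete mixture, before the transition starts. Then compare receptor binding after a mock reaction with that of stock kept at −70 °C, cooling further if it drops.

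Label at the temperature that passes both tests, adding ligase if the reaction is slow.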